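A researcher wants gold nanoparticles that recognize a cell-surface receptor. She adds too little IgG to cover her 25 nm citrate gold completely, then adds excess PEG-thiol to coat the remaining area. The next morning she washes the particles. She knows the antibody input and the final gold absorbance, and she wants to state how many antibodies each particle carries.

Question 1. Can she calculate loading from the input?

She cannot, because PEG-thiol may do more than occupy vacant gold. It probably displaces adsorbed protein, and overnight exposure plus washing can leave none detectable despite the early, sparse coating.

Question 2. How should she attach the antibody?

She should give it a sulfur-terminated tether by reacting it with 5 kDa orthopyridyl disulfide-PEG-succinimidyl valerate (2.5 per IgG, pH 8.6, overnight). She then mixes it with bare gold for two hours and backfills overnight, working at 4 °C throughout. Something like half should survive washing.

Question 3. Laboratories disagree about this loss, so how can she check her own particles?

She should prepare tethered and unmodified versions identically and quantify the washed gold by absorbance. After stripping with DTT and heating in SDS at 95 °C for 15 minutes, she runs the gold-free supernatants on a fluorescently stained gel with PEGylated and unmodified standards. Loading equals moles of antibody divided by moles of particles. A blank lane supplies only an upper bound, set by the weakest visible standard.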